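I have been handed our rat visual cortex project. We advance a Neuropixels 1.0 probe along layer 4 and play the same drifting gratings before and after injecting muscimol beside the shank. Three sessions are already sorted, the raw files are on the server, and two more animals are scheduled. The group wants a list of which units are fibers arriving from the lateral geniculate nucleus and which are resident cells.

I should pick out the fibers by their multichannel waveform and by firing that lingers while their neighbors are almost silent. Asking for an unchanged rate would throw real ones away, because muscimol in cortex can remove about four fifths of a thalamic axon's spikes.

First I will reopen the curation. Axonal troughs are around half the somatic size, so small amplitude, extra peaks, broad spread or an automatic multiunit tag is not enough reason to discard a cluster.

Next I will average up to 50,000 raw spike-band snippets per unit on all channels, correct the sampling offsets, and view several milliseconds with the scale clipped near 5 µV. I want a quick spike followed by a second peak that lasts over 1 ms and covers more than 10 channels. A narrow spike alone won't do.

Then I will divide each unit's rate after muscimol by its rate before, keeping the remaining rate alongside. Only stable waveforms count, and only where the surrounding cells nearly stopped. Axons might keep about 0.2 and local cells about 0.02, but units scatter widely and there is no validated cutoff. My reference has to be the neighbors in that session.

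In the upcoming rats, I will follow muscimol with 100 nL of 100 µM tetrodotoxin in the geniculate. Waveform plus leftover firing earns the label "putative", and losing that firing confirms it. Conflicting cases stay unclassified, since a poorly silenced cell also keeps spiking, and I have no separate expectation for fast-spiking interneurons.

For support, I will look for clustering around layer 4 and a lower Fano factor, the spike-count variance over the mean across repeats. Corticocortical fibers are less likely, since their signals tend to be very faint.

These expectations come from mice, and results differ among labs. The geniculate injections will be my check on whether they apply to our rats.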